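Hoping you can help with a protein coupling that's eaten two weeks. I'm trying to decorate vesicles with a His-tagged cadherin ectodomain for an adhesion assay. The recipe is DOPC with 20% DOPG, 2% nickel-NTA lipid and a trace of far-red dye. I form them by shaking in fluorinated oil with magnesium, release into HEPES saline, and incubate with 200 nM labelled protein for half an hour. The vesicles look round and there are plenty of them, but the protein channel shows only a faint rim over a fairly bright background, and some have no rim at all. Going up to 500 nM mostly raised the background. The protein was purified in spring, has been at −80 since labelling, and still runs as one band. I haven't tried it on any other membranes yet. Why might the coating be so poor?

My best bet is weak anchoring. A His6 tag binds reversibly at 2% nickel lipid, and cadherin ectodomains are generally acidic, so 20% PG repels them. Your vesicles may even carry twice that, because the emulsion route can retain PG better than DOPC. Try 5% nickel lipid with 5 to 10% PG in the starting mix, if yield allows. Incubate with 100 to 200 nM protein for an hour at pH 7.5, with 150 mM NaCl and 1 to 2 mM calcium, which cadherin needs for adhesion.

Next, suspect the protein stock, since one band doesn't exclude free dye, a clipped tag, or leftover imidazole or EDTA. Desalt an aliquot to remove the small molecules. A lost tag means a new prep.

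The bare vesicles suggest a third cause, uneven nickel lipid incorporation or surfactant carryover. Let the vesicles settle and wash them twice in isosmotic buffer before adding protein.

Before remaking anything, mix some protein with Ni-NTA beads. Dim beads implicate the tag or buffer, while a supernatant that stays bright with excess beads suggests free dye or untagged protein. If it passes, coat gel-swollen vesicles of your current recipe. Good rims there implicate the emulsion route, and you can use those vesicles for the assay. If you need the emulsion route, measure the released PG and nickel lipid fractions by LC-MS and adjust the starting mix. Faint rims on both point to anchoring, with a His10 tag or tris-NTA lipid as your fallback.

Block the chamber with BSA and judge rims by confocal, since unbound protein can hide a decent coat in widefield.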